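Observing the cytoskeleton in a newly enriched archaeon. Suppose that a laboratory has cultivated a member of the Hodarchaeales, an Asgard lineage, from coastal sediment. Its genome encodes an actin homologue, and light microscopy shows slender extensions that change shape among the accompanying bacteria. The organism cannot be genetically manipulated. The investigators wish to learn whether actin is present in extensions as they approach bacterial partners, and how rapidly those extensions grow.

The usual first move is to buy whichever probe best follows rapid actin turnover in eukaryotes. Such rankings are unreliable for Asgard archaea. Living Ca. Lokiarchaeum ossiferum is labelled well by original FastAct but only faintly by the closely related FastAct_X and SiR-actin. Begin, therefore, with the original, sold as SPY650-FastAct. This preference is qualitative and rests on a single species, so test alternatives in parallel where material allows.

Take the Lokiarchaeum conditions as a starting point. Select a late exponential or stationary culture in which the target exceeds both one million cells per millilitre and 20% relative abundance. Dilute the probe 1:1,000 into it, and fill and seal a glass chamber without admitting oxygen. Omit poly-L-lysine, which hinders movement. After at least three hours, image under anoxic gas near 22 °C, exciting at 640 nm at intervals of 10–30 seconds. Use 50 ms LED exposures or the minimum useful confocal power. Then settle on the lowest probe concentration at which extensions are visible and still moving.

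Even a successful stain should serve only to locate actin, because FastAct can roughly halve protrusion growth. That estimate is tentative and may differ in a new lineage. Record an unstained sample of the same culture by phase contrast or differential interference contrast. Align all movies on the cell body, make kymographs along the extensions, and calculate speed as change in length divided by time. Quote the unstained speed as native, and give the stained-to-unstained ratio as the disturbance.

To establish specificity, check that neither unstained cells nor stained bacterial partners fluoresce. Treat separate aliquots with swinholide A. In Lokiarchaeum, about 50 ng/ml halts extension and migration, and 100–250 ng/ml should weaken the signal without erasing it. Avoid relying on cytochalasin B, which has little effect there, since inhibitors transfer from eukaryotes as unevenly as probes do.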